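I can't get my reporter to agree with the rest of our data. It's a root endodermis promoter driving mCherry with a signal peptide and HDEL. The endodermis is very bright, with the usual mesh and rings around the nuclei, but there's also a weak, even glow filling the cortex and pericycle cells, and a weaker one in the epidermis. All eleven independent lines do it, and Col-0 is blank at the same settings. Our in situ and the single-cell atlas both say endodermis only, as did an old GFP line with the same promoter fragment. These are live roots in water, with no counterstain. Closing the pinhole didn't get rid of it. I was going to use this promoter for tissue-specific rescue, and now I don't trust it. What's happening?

Your promoter is probably fine. I suspect a little mCherry is missing the ER and spreading through plasmodesmata, which it crosses easily at about 27 kDa. Translation starting after the signal peptide, or incomplete targeting, could produce free protein, whereas promoter leakiness should give neighbours an ER pattern too. All eleven lines share the construct, so they would share the artifact.

1. Image the cortex at high gain, in thin sections through the nuclei. Glow inside nuclei and cytoplasm supports free mCherry. A filled vacuole instead suggests escaped or degraded protein, which stays visible because mCherry tolerates acid.
2. Run an anti-mCherry western. A smaller band supports truncation, though free and ER forms can be almost the same size.
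3. Rebuild with ER-targeted YFP or CFP, or use an H2B fusion, and check that the halo disappears at comparable sensitivity. Removing mCherry's own start codon and the internal methionine near its start may help, but is unproven.

Go ahead with the rescue, but tag your protein and check that it stays in the endodermis, since it could move too. If it does, try double GFP or triple mCherry to confine it, and confirm that the fusion is still active.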